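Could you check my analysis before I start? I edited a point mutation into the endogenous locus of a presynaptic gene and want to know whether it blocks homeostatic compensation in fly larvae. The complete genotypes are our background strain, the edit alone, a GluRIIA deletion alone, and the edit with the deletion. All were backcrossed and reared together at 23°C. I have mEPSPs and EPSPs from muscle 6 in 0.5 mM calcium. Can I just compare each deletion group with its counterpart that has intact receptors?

Yes, you can. I would ask for more if you were using a muscle Gal4 driver, since that can reduce quantal size and leave the control already compensating. I would also ask for a cooler repeat after rearing at around 29°C or above, where heat can undermine compensation for impaired receptors. Your genotypes contain no driver and grew at 23°C, so follow your plan.

First, calculate quantal content at each junction as mean EPSP divided by mean mEPSP.

Next, compare the deletion alone with the background strain. Call the ratio of miniature amplitudes m and the ratio of quantal contents q. Full compensation gives q close to 1/m and a preserved EPSP, which confirms that the assay works in your hands.

Then calculate the same ratios for the double mutant against the edit alone. If m falls similarly but q stays near 1, the edit blocks compensation. A q between 1 and 1/m indicates partial compensation. Test the interaction between edit and deletion on log quantal content, and report that with the amplitudes.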